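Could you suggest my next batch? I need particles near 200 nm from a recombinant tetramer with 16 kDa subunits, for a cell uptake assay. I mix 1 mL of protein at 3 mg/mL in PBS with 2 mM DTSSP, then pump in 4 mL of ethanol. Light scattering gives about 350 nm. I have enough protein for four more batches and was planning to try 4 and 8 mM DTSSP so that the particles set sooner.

Your DTSSP is already present while the particles assemble. Raising it can enlarge them, probably by tying clusters together, so make two batches with none at that stage.

Add the ethanol as before, pellet at 15,000 × g for 15 minutes, and sonicate into 1 mL of PBS. Only then add DTSSP to 5 mM. Stir for an hour at 4 °C, quench with 30 mM Tris and wash.

The evidence comes from one protein, so compare size and recovery against two batches of your current recipe. If the unfixed cores dissolve, restore the smallest early dose that preserves them.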